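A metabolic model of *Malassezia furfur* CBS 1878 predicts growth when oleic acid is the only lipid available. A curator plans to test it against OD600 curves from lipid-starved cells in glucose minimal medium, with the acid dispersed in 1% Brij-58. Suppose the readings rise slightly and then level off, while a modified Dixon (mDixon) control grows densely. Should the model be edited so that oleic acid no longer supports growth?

Start from what the reader measures. Optical density includes cells, medium and undissolved supplement. For each condition, define the corrected gain as

G = (culture OD − cell-free blank OD) at the end − (culture OD − cell-free blank OD) at the start.

Cells may multiply a little on lipid carried over from their preculture, so a positive G is insufficient. The gain attributable to the added acid is

D = G(acid plus carrier) − G(carrier alone).

A clearly positive D, confirmed as cells, shows that the acid supports growth. A D near zero shows only that this combination of acid and carrier does not. Subtraction cannot recover growth that never occurred.

That distinction matters here. In minimal medium, starved cells of this strain can fail on oleic acid in Brij-58, although they grow on it in Tergitol NP-40. The cause is unknown, and the argument does not require one. D must be measured in a carrier that permits growth with the acid and supports none alone, and 1% Tergitol meets both conditions. This leads to the following procedure.

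1. Suspend mDixon colonies in water without Tween, which would introduce other fatty acids.
2. Starve them without lipid or detergent in glucose, ammonium nitrate and salts. Three days at about 5 million cells/ml, 33°C and 180 rpm is one practical schedule.
3. Warm and filter 10 mM oleic acid in 10% Tergitol, and dilute it tenfold in the assay medium to reach 1 mM and 1%.
4. Inoculate wells containing 1% Tergitol, 1% Brij or no detergent, each with and without 1 mM acid. Include mDixon and matching cell-free blanks.
5. Read hourly for 72 hours at 33°C, confirm growth microscopically, and calculate D for each pair. If lipid-free wells grow, wash or starve further and repeat.

Leave the model unchanged on the Brij result, and count its prediction as confirmed if D is clearly positive in Tergitol.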